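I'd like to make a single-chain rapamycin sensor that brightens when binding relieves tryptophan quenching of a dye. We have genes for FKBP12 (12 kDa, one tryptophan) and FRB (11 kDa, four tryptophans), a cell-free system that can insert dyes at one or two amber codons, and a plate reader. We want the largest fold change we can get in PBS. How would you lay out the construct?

Your signal will be the difference between two states of one molecule, and it depends on what touches the dye in each. Contact quenchers do little from a distance, so their place in the chain matters. Any quenching that persists in both states costs light without reporting anything.

Here the useful quenchers are probably FRB's tryptophans, and placing FKBP12 beside the dye gives a weaker response. A second dye in the linker is tempting because it helps some antibody sensors. In this pair it lowers the response, possibly because the dyes quench each other whether or not rapamycin is bound.

Use one N-terminal dye, with the tryptophan-rich domain directly after it. Put a single amber codon in a short tag, followed by about eight flexible residues, FRB, about fifteen flexible residues, FKBP12 and a C-terminal purification tag. Try ATTO520 first, and leave the linker unlabelled. Read 0.5 nM sensor with and without 1 µM rapamycin, alongside a solvent control, and expect about 1.5-fold brightening.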